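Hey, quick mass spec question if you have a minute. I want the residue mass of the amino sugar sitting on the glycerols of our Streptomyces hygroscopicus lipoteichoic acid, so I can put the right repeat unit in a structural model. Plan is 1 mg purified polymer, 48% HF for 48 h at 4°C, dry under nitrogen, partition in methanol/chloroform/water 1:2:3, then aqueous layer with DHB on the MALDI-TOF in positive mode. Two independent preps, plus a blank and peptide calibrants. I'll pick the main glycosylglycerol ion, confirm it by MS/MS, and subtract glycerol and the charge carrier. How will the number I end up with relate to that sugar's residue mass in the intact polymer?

Your subtraction assumes that the released sugar differs from the bound one only in what its glycerol is attached to. The obvious worry is that HF removes an N-acetyl group, leaving you 42.011 Da light in both preps alike. But cold aqueous HF cleaves phosphodiesters much faster than amides or ordinary hexosaminyl glycosidic bonds. Deacetylation would have to be extensive to change your assignment, and at 4°C it should be slight. Keep the drying cool, and a substantial free-amine species is most likely native. Any ester-linked decoration is less certain to survive.

Ionisation differences don't cancel either. If the polymer carries both hexosamine and N-acetylhexosamine, the free amine can give a disproportionately strong signal. That leaves each mass correct, but the tallest peak needn't be the commonest substituent, so look for both.

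Your peptide calibrants probably also lie well above these ions. The resulting error should be far too small to confuse candidates 42 Da apart, and known DHB peaks, such as m/z 177.016 and 273.039, provide a nearby check.

Your number should therefore equal the sugar's residue mass in the intact polymer, within measurement error. Subtract intact glycerol, 92.047 Da, and the carrier, 1.007 for H⁺ or 22.989 for Na⁺. No further water correction is needed, because the glycoside is already glycerol plus the sugar minus water. A hexosamine will give m/z 254.123 protonated or 276.105 sodiated, and a residue of 161.069 Da. An N-acetylhexosamine will give 296.134 or 318.116, and a residue of 203.079 Da. For the substituted repeat, add 154.003 Da for the glycerol phosphate unit, giving 315.072 or 357.082 Da. Use NMR of the intact polymer if the model also needs proportions, stereochemistry or linkage.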